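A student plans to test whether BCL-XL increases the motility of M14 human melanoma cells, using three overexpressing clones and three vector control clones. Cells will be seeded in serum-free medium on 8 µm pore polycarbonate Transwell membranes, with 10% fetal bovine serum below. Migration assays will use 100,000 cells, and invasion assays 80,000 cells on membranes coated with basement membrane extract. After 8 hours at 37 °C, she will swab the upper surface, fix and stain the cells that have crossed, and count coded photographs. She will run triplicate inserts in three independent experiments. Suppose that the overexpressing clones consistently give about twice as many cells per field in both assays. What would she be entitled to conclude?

The number of cells beneath a Transwell membrane depends on how many viable cells are available as well as how readily they move. Because BCL-XL inhibits apoptosis and the cells are seeded without serum, it is natural to ask whether the overexpressing clones simply survive better.

For survival alone to explain a twofold difference, about half of the control cells would have to die or become incapacitated within 8 hours. That is very unlikely for an established melanoma line, which should tolerate such brief serum withdrawal, especially with serum diffusing up from the lower chamber. Proliferation cannot reasonably explain it either. With a doubling time of roughly a day, cell numbers could rise by only about a quarter during the assay, even if one group grew normally and the other stopped altogether.

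The design also deals with the other ordinary explanations. Agreement among three clones per group makes a chance clonal peculiarity unlikely, the vector controls account for transfection and selection, and coded photographs protect against counting bias. Triplicate inserts should be averaged, with the comparison made across clones and independent experiments.

The two assays should be read together. Cells must migrate to cross the coated membrane, so a twofold increase in migration is enough to account for a twofold increase in invasion. The ratio of invasion to migration is essentially unchanged, and there is no need to propose an additional effect on matrix degradation.

She is entitled to conclude that BCL-XL overexpression increases the motility of M14 cells in vitro, roughly doubling their migration towards serum, with a corresponding increase in invasion through basement membrane extract.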